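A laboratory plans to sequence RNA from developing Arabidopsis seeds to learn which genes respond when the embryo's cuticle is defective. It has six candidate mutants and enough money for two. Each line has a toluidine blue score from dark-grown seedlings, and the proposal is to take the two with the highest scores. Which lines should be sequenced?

A seedling's staining reflects both the barrier built in the seed and any failure since germination. A high score therefore cannot identify a defective embryo, so measure before germination. Embryo staining, in turn, reflects both genotype and age, since wild-type permeability only starts dropping near mid torpedo. It follows that you should compare stage-matched embryos that are full-sized but not yet dry. Dissect many without injury, stain for one minute in 0.05% (w/v) toluidine blue containing 0.4% (v/v) Tween 20, and rinse five times. Sequence lines whose embryos stain more than wild type.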